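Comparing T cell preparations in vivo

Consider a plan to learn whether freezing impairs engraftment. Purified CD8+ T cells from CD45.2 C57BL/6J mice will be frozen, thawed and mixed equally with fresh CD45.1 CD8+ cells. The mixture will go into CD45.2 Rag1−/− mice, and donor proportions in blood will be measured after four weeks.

Most people would blame any fall from the starting ratio on freezing. Yet with unfractionated wild-type C57BL/6J splenocytes in these hosts, CD45.1 CD8+ cells outnumber CD45.2 cells severalfold in the spleen by day 18. Whether purified cells sampled later in blood do likewise is not established, but if so, harmless freezing would look damaging.

Give matched recipients fresh cells from both strains. In each group, divide the final CD45.2/CD45.1 ratio by the injected ratio. Suspect freezing damage only if the thawed cells fall further behind than fresh CD45.2 cells do.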